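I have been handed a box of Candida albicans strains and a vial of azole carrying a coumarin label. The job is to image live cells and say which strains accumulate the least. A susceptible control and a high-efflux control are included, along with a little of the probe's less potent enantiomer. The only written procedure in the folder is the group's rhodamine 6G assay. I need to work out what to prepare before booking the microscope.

Above all, I must add the probe to cells growing in rich medium. Copying the rhodamine sheet is tempting, but in PBS even my susceptible control could stay dark, and I would read that as resistance. Glucose won't rescue it, so energy alone is not what is missing. The likely reason is that growing cells need the ergosterol synthesis that azoles inhibit. That is an inference, and the evidence on media is narrow, so if my probe has a different scaffold I'll first try both controls in PBS, PBS with 2% glucose and YPAD.

I'll dilute overnights 1:50 into YPAD, shake them for two hours at 30 °C, and put probe straight into the cultures, starting at 1 µM for two hours. PBS comes out only for the last washes and mounting. I want the lowest dose that clearly lights up the susceptible control, since 10 µM stains sooner but can saturate within a couple of hours.

I also can't leave tubes waiting while I image, because this stain is still an antifungal. Given long enough it can boost its own entry, probably by making membranes leaky. I'll follow both enantiomers over time and compare strains before the potent one pulls away. Any localization work past two hours gets the weaker one.

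For each image I'll subtract mean background from mean cell intensity, then average over independent experiments. A run counts only if the susceptible control is labeled, usually in an endoplasmic reticulum pattern.

What will I be able to say about a dark strain? To attribute it to pumps, I need to starve it in PBS, load rhodamine, add glucose and watch the signal fall. To call it resistant, I need a minimum inhibitory concentration, which brightness doesn't reliably predict. If other species arrive later, I'll keep their comparisons separate, since baseline uptake and localization differ.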